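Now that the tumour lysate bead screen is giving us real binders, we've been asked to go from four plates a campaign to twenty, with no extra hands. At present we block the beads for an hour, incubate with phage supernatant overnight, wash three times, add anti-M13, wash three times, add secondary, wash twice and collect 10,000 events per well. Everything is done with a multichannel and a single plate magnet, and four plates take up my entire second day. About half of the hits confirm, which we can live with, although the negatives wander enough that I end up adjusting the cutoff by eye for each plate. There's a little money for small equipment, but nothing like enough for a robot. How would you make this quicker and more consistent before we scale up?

I'd first try dropping the three washes after the overnight incubation. If your anti-M13 recognises pVIII, add it straight to the beads and phage at about 1 µg/mL, shake for an hour, then wash. Besides saving work, this can make the negatives lower and less dependent on titre, probably because free phage absorb excess antibody. It may not beat detergent washes and could dim weak hits, so compare both orders using irrelevant phage and a weak binder across your titre range, especially above 10^10/mL. Recheck if you change the antibody or its concentration.

I'd also try a directly labelled anti-M13 and collect far fewer events. An Alexa 647 or PE anti-pVIII removes one incubation and two washes, while 500 to 1,000 gated single beads are plenty for a stable median. Titrate the conjugate using a weak binder, since you lose some amplification. If it is too dim, try premixing your primary with a labelled Fab secondary to keep a single staining step.

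Spend the money on three more magnets, ideally ones that grip the plate so you can flick it empty, and an electronic repeating multichannel. If there is enough left, a manual 96-channel pipette or secondhand magnetic plate washer would save the most labour. Couple and block one bead lot for the whole campaign, and keep it mixed while dispensing.

Keep the overnight incubation, since it costs no hands-on time, and process plates in staggered groups of four with equal staining times. Reading will probably become the bottleneck, as even 15 seconds per well means eight hours for twenty plates. Plan on ten plates on each of two days, setting up each set the evening before. If cytometer time is tight, test fixing stained beads in 1% formaldehyde, washing, and storing them cold and dark until morning.

For the cutoff, put six irrelevant phage wells and two positive wells on every plate, spread across it and drawn from single aliquoted batches. Divide each well's median by that plate's negative median, and start with a rule of at least threefold over the negatives and three robust standard deviations above them. Tune this on your old plates, where you know what confirmed, check it with the new staining, then lock it. Repeat any plate whose controls fail.

Before scaling up, run one plate with the old and new protocols and check that the weaker confirmed hits survive. Five times the plates also means five times the retests, so consolidate hits and check them against normal tissue lysate before sequencing.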